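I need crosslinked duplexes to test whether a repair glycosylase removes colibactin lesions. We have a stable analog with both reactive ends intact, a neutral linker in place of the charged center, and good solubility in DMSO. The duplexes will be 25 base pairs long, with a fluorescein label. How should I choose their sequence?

Your reagent lacks a part that helps the original choose its target. Such a part can attract one site while repelling others, so losing it may turn the order of preference around.

Colibactin's charged center probably draws it into AT-rich minor grooves and clashes with guanine. Copy its favorite site, and you may get almost no substrate for your enzyme.

An analog can keep every reactive group and still favor GC-centered sites, though the evidence comes from just one compound. So let a small panel choose. Make matched duplexes with one candidate site each, substituting GC pairs singly and doubly at central, reacting and flanking positions. Run them with the analog and with producing bacteria, including an isogenic nonproducer control. Rank the crosslinked fractions within each agent below saturation, map the reacting bases and check the added mass. Use the analog to represent colibactin's sequence context only if rankings and reaction sites agree.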